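Dear student,

The skin cells of Hydra drink by raising little cups of actin. Gadolinium makes these cups much more numerous, yet dye-filled vesicles don't detectably increase. Perhaps the cups stall, or perhaps the dye is hidden. Either way, counting cups promises vesicles that you won't find.

Protein designers meet something similar. A small helical protein can be folded and heat-stable, yet bind poorly until a distant crosslink is added, possibly because its helices sit wrongly. In both cases, something looks right without having been asked to finish its job. Now consider your plan.

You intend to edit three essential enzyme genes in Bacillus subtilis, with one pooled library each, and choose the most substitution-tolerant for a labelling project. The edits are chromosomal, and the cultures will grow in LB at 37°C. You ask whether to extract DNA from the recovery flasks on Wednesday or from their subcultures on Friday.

Wednesday's reads are your cups, or your nicely folded protein. They show that an edited cell exists, whereas you need to know that it can keep dividing. I suspect that they would exaggerate tolerance, and could make you choose the gene whose casualties are merely slowest to go.

In E. coli, defective variants of essential genes can outlast recovery and then drop out at rates that differ by gene, probably because spare enzyme capacity delays the damage. Bacillus needs its own check, so take the subcultures, but count generations instead of days. Expand overnight, keep three cultures per library at OD600 0.5 or below, and sample at 0, 5, 10 and 15 generations. Plot the share of edits with fewer than about ten reads, at comparable depth. Choose your gene at a common point where all three curves are flat, even if that takes you past Friday.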